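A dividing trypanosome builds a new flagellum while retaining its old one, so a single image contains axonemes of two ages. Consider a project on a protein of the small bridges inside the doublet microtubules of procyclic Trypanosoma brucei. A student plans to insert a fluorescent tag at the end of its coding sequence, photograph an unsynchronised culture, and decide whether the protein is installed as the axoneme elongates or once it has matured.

A dependable answer starts with tagging each end of the protein in separate lines. Two related components of these bridges, called ponticuli, show a preference for the old flagellum with N-terminal mNeonGreen. C-terminal tagging disrupts it. The student's single construct could therefore suggest early installation of a late protein.

First, consult TrypTag for existing images, and make the lines that are needed. Leave the native 3′ untranslated region (UTR) in place in the N-terminal line.

Second, give both lines the same fast-maturing fluorophore, either mNeonGreen or mScarlet-I. Original mScarlet can leave an early protein invisible in most very short new flagella. Because that delay affects both constructs, their agreement offers no protection against it.

Third, select cells containing two kinetoplasts and one nucleus. Trace the posterior flagellum, which is new, and the anterior one, which is old.

Fourth, calculate the signal density of each as D = (summed intensity − background per pixel × pixels measured) / length. Plot D(new) / D(old) against new flagellum length.

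The next move depends on the plots. If both lie near one, conclude that the protein enters during elongation. If both lie well below one, conclude that it is added late. If they differ, examine untagged cells with an antibody or by electron microscopy, as the N-terminal fusion may also be perturbed. Should growing flagella contain fluorescence but lack bridges in the tagged line itself, the fusion is arriving ahead of the structure.

To investigate a discrepancy, build a C-terminal fusion that keeps the native UTR. If old-flagellum enrichment returns, pursue altered expression as the explanation. If it does not, pursue interference by the tag. In either branch, describe each curve as the behaviour of its fusion, and base the native timing on the untagged cells.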